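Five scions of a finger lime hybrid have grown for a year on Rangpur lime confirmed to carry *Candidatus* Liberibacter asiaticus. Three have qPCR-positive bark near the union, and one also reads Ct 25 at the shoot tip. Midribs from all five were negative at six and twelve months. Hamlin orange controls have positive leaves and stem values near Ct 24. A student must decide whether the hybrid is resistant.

**Does the Ct of 25 make this hybrid susceptible?**

No. The rootstock probably supplies bacteria to the scion's phloem, and qPCR includes dead cells. Even a strong tip signal can accompany negative leaves and noninfectious budwood, so the student should keep the hybrid.

**What should the student do next?**

She should continue testing midribs and flush through a second year. She should also graft two 3–5 cm apical pieces from each scion onto healthy sweet orange, tip-prune after three months, and test recipient leaves at 12 and 24 months. Last, she should cut the scions to 5 cm above the union and test regrowth after 30 days. Hamlin gets the same treatment.

**Which outcomes settle the question?**

Reproducible leaf infection or transmission comparable to Hamlin justifies discarding it. If leaves, regrowth and recipients stay negative while controls become positive, she reports "apparently resistant, with bacterial DNA in stems." Evidence on transmission from stem-positive wood is thin, and slight infection remains possible, so she continues monitoring.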